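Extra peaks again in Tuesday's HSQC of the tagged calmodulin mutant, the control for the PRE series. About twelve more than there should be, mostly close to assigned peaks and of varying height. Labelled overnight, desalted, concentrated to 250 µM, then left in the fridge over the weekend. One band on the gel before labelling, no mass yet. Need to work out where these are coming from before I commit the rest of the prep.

My best bet is a mixture of tagged and untagged protein, since a dozen extra peaks beside assigned ones is about right for the neighbours of one cysteine. Intact mass comes first, with and without DTT if the tag is disulfide linked, and the rest of the prep stays frozen until then. Meanwhile I'll overlay the untagged mutant spectrum and map the doubled residues.

If the extras cluster around the cysteine and match untagged positions, labelling was incomplete or the tag came off. Leftover reductant is the usual reason. Free cysteine could also have formed a dimer over the weekend, which a nonreducing gel will show. Either way, I'll reduce with 5 mM DTT for an hour, desalt thoroughly and immediately add tenfold fresh tag.

Next is partial calcium loading, easily caused by desalting calmodulin. That would put the extras around the binding loops, with the downfield glycines as the clearest reporters. If I want the calcium form, I'll bring an aliquot to 5 mM calcium chloride, avoiding phosphate buffer, check the pH and rerun a short HSQC. For apo, I'll use a few millimolar EDTA instead. Collapse to single peaks settles it, and I can try this today.

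If the mass shows one fully tagged species and the doubling is local, with neither peak at the untagged position, the tag probably has two slowly exchanging states or isomers. A spectrum 10 °C warmer may merge conformers. Otherwise I can analyse the pairs separately or move the site.

Deamidation or clipping is less likely after one cold weekend, but would give extras that grow with time. Clipping should show in the mass, while deamidation adds only 1 Da and needs peptide mapping. Either means fresh protein.

I'll commit the rest once a small trial gives over 95% labelling and a spectrum I can account for, then record promptly with both PRE samples in the same buffer batch.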